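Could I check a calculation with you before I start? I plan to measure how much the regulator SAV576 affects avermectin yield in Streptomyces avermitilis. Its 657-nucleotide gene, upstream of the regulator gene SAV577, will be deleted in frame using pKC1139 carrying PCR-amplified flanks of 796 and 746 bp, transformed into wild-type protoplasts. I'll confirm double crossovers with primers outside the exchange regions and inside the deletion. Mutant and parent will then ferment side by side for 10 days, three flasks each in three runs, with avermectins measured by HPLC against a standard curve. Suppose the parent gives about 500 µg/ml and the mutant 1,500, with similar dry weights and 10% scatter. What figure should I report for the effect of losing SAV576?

Let's start with the arithmetic: 1,500 divided by 500 is 3, and the difference is 1,000 µg/ml. Dry weights are similar, so we get about the same ratio per unit biomass, and 10% scatter is small beside that gap.

Now we ask whether the construction could have caused the increase some other way. SAV577 lies downstream, so disrupting its expression would confuse the attribution. But an in-frame deletion leaves no cassette promoter, terminator or premature stop, which removes the usual causes of polarity. We would need an important control element for SAV577 inside the deleted sequence, and nothing here suggests one. If SAV577 changes because the SAV576 protein normally regulates it, that is part of the effect we want.

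What about an unrelated mutation? Protoplast regeneration can produce variants in Streptomyces, and our PCR checks only the target locus. However, we would need a chance change that triples production, whereas such variants usually produce less or differ modestly. That makes it an unlikely explanation. Complementation or a second independent deletion isolate would strengthen the attribution, but we have no reason to discount the figure.

So we report that deleting SAV576 raises avermectin yield about threefold, a 200% increase, from about 500 to 1,500 µg/ml after 10 days at similar biomass. We take the uncertainty from the mutant-to-parent ratios of the three runs. This supports SAV576 acting as a negative regulator of production, either directly or indirectly.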